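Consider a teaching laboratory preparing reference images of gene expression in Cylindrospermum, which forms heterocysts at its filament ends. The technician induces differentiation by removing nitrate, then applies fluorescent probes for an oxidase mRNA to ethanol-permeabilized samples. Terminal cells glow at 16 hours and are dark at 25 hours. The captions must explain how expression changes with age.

A caption saying that expression ends at maturity could mistake failed detection for silence. Heterocysts can become blank around one day and label again around two, probably as their envelopes grow leakier. Continue sampling through about 48 hours, using extended ethanol permeabilization throughout. Identify mature cells by thick envelopes and weak pigment fluorescence, since late positives need not be young, and report the fraction labeled at each stage. Check blanks with a ribosomal RNA probe and an independent transcript assay. These timings rest on one Anabaena strain, so establish them afresh for Cylindrospermum.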